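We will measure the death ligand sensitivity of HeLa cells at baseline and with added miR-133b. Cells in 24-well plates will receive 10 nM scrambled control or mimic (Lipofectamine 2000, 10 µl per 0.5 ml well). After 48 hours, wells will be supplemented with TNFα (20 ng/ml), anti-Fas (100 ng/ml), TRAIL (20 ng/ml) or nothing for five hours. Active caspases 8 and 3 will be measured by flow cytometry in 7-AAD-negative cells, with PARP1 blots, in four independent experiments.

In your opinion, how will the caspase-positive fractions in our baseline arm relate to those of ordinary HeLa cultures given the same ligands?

The baseline arm consists of cells exposed to transfection complexes for two days, so its resemblance to ordinary HeLa depends on how gentle that exposure is. Small RNA transfection in a 24-well plate normally uses roughly 1 to 1.5 µl of Lipofectamine 2000, which usually causes modest stress. The planned 10 µl is about seven to ten times that amount. With only 5 pmol of RNA per well, much of the cationic lipid will be uncomplexed, and no medium change is described.

At that dose, membrane, lysosomal and mitochondrial damage is likely, along with substantial cell loss. This matters because HeLa cells rely on mitochondrial amplification of death receptor signals and on short-lived protective proteins such as c-FLIP. Healthy cultures generally show little caspase activation after five hours of TNFα alone, and limited or partial responses to these anti-Fas and TRAIL doses, leaving ample room for sensitisation.

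Gating on 7-AAD-negative cells removes those already permeable but retains stressed and early apoptotic survivors. The no-ligand wells will reveal background death, but subtracting it cannot remove synergy between lipid and ligand. PARP1 cleavage will reflect the same distortion.

The baseline caspase-positive fractions will therefore probably exceed those of ordinary HeLa, both without ligand and especially with TRAIL or anti-Fas, by an amount that must be measured. Any miR-133b effect would describe already injured cells. The lipid should be titrated down to around 1 µl per well, with untransfected and lipid-only wells tested against each ligand before the scrambled arm is treated as baseline.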